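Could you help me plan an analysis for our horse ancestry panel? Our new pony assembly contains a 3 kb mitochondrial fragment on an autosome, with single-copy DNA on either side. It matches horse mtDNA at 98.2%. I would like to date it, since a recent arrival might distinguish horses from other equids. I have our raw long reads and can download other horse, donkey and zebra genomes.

The usual approach divides divergence by a substitution rate, which assumes that the assembled bases belong to the chromosome. Abundant mitochondrial reads can apparently replace them during assembly or polishing, even at a correctly placed insertion. Shrinking a 10% difference to 2% cuts the age roughly fivefold. The cause is unproven and high identity is often real, so check your copy.

1. Find both flanks in the other genomes. Score absence only where they join without the fragment.
2. Align each copy to the same horse mitogenome, concatenated twice, and tabulate identity. This matters most, because a presence table would hide the error.
3. If your pony stands several points above other horses, reconstruct its copy from flank-anchored raw reads.
4. For a confirmed recent copy, infer the ancestral equid mitogenome, of age T. Outside the control region, take the sites where it differs from modern horse, and find the fraction f at which your copy has the modern base. Report a range around (1 − f) × T.

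Trust a young date if independent horse copies agree and donkeys and zebras have empty sites.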